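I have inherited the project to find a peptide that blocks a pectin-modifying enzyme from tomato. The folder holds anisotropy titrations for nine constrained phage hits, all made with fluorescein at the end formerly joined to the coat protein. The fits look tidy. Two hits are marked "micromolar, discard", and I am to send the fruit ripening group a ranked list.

These signals arise when enzyme binding slows the tumbling of a dye-bearing peptide, so every Kd here belongs to a conjugate. Fluorescein might obstruct binding where the coat protein did not, enough to disguise a nanomolar hit. I cannot tell how likely that is, and tidy fits will not reveal it. I will change "discard" to "unresolved", order all nine unlabelled, and rank them by surface plasmon resonance. If the budget stretches, I will compare labels at the opposite end too. A hit goes only when it proves weak without dye.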